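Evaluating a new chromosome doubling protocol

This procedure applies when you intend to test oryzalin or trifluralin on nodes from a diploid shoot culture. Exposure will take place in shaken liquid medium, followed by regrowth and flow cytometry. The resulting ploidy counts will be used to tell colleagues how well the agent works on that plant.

1. Always prepare a drug-free group with the same solvent level, shaking and duration. One Escallonia rosea accession is known to give occasional polyploids under such conditions. If your plant does too, raw totals will flatter the agent.

2. Allocate nodes from one stock randomly, using several jars per group. This keeps differences in starting material or a single odd jar from passing as a drug effect.

3. Use 0, 50, 150 and 250 µM. A series can show a trend, and the zero exposes an effect that has already plateaued.

4. Include spares so that about 60 controls survive. Losses can be heavy, and it takes around 60 exclusively diploid controls to put the likely background below 5%.

5. Measure one shoot per survivor, listing tetraploids and mixoploids separately. Sister shoots aren't independent, and mixoploids are only partly doubled.

6. Deduct control yield from treated yield and give a confidence interval. This accounts for background regardless of its origin.

7. Record the agent as working only if that excess, or the upward trend with dose, is clear.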